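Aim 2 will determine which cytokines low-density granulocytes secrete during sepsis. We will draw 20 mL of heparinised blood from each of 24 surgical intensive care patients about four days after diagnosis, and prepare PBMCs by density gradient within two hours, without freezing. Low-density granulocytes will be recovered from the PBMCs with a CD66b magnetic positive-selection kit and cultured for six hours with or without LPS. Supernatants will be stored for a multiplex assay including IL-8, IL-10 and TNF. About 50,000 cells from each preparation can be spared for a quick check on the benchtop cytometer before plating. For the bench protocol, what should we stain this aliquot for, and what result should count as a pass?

Your cells will come off the magnet carrying anti-CD66b, which may block a staining antibody against the same molecule. The natural check is therefore CD15 with a viability dye, passing anything above about 95% purity.

Much about your setup supports that. Fresh blood processed within two hours should give reasonable viability. CD15 will cover the immature granulocytes expected in sepsis, whereas requiring bright CD16 would wrongly reject them. Selection might activate the cells somewhat, but an activation marker makes a poor pass criterion when the illness activates them too.

Yet if a preparation passed at 96% and still gave you the wrong cytokine profile, the likeliest explanation would lie in the remaining 4%. A few lymphocytes should contribute little after six hours with LPS. Monocytes, however, can make far more TNF and IL-10 per cell than granulocytes. With a hundredfold difference, just 1% monocytes would supply about half your signal.

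That is a realistic risk, because you are starting from PBMCs, and monocytes can take up magnetic particles or stick to granulocytes. Sepsis may blunt their TNF response, but you cannot count on it silencing IL-10. They need their own limit, and bright CD14 should identify them better than HLA-DR, which often falls in these patients.

I would stain for CD45, CD15, CD14 and viability, with Fc block, and aim to acquire 20,000 live leukocytes. Pass a preparation if viability is at least 90%, at least 95% of live CD45-positive events are CD15-positive with low or absent CD14, and no more than 0.1% are CD14-bright, which means 20 events. Count those before excluding doublets, including any that are also CD15-positive, since attached monocytes get plated too. I am confident that the separate monocyte limit matters, though the exact cutoff is a judgement, and trace IL-10 could still come from contaminants in a passing preparation.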